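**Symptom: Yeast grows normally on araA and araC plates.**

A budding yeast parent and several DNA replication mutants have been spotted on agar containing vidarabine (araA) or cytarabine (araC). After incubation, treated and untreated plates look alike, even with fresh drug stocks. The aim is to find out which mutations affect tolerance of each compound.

**Likely cause:** The drugs are not receiving their first phosphate. Yeast's own enzymes, including its adenosine kinase, do not activate them enough to give useful sensitivity.

It is tempting to imitate BrdU-labelling strains by adding a transporter and one kinase. On the medium below, however, transport is already adequate, and deoxycytidine kinase alone risks weak araA activation.

**Remedy:**

1. Supply both human adenosine kinase (ADK, for araA) and human deoxycytidine kinase (DCK, for araC). This is the decisive change. Integrate one construct at LEU2, giving ADK the TEF1 promoter and CYC1 terminator, and DCK the ADH1 promoter and terminator.
2. Repair any ade2 or ura3 defect separately.
3. Prepare defined medium lacking thiamine, adenine, uracil and leucine. Check the nitrogen base, which normally contains thiamine. Its omission may derepress native transporters, though that is an inference.
4. Titrate each drug, beginning around 10–20 μM, on the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant.
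5. Spot threefold dilutions and watch growth for five days. Test the panel at a dose that inhibits the proofreading mutant while sparing the parent. Pol ε proofreading mutants may need more drug.
6. Blot every strain for both kinases, since uneven expression can imitate a replication defect.
7. Include gemcitabine as a specificity control. It should inhibit proofreading mutants and their parent about equally.

**If the response stays weak:** Add the transporter hENT1 once kinase expression is confirmed. Add it together with herpes thymidine kinase if you also require BrdU or EdU labelling.

**Scope:** The pair is known to suffice in W303. Each kinase's role is assigned from substrate preference, which single-kinase strains would let you test. The araA shortfall with a transporter plus DCK is unmeasured. Recheck sensitivity before using rich medium or other analogues.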